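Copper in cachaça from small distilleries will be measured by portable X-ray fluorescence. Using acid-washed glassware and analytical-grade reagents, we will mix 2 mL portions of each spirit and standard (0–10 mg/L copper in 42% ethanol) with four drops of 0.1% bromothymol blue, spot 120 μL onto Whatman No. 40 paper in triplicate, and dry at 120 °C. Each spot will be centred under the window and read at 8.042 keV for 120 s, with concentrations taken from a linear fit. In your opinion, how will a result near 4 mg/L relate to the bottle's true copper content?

A result near 4 mg/L should be a fair estimate of the copper in the bottle, within the scatter of the triplicates and the uncertainty of the calibration line. It needs no correction.

The method works because samples and standards are treated alike. The standards approximate the spirit's ethanol content, so both should spread similarly on the paper. Drying removes the water and ethanol while leaving the copper behind, roughly 0.4 to 0.5 μg per spot at this concentration. Such a thin deposit absorbs very little of its own fluorescence, so the signal should rise linearly with copper, and 4 mg/L lies comfortably inside the calibrated range.

The dye is the one extra ingredient, so could it raise the reading? Four drops are roughly 0.2 mL, containing about 0.2 mg of bromothymol blue. Even if the solid held a generous 50 parts per million of copper, it would add only about 0.01 μg to the 8 μg in a 2 mL portion, or around 0.1%. The dye does contain bromine, which fluoresces, but its K lines at about 11.9 and 13.3 keV are far from copper at 8.04 keV for a detector that resolves roughly 0.2 keV. Moreover, every standard, including the zero, receives the same four drops. Any background from the dye therefore goes into the intercept, and the roughly 10% dilution is already built into the slope.

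The dye simply helps you centre each spot reproducibly. Read the concentration directly from the fit and report it as about 4 mg/L, with its measured uncertainty.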